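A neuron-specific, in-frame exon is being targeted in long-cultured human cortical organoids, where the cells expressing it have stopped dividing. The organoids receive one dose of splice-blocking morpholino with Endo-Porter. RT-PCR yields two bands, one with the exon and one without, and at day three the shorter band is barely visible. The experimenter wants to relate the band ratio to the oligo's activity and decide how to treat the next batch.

The bands count transcripts made both before and after treatment. Let s be the skipped fraction, b the fraction of new transcripts that skip, and k the decay rate of both isoforms. With constant transcription,

ds/dt = k(b − s).

Thus s lags behind b, and rises whenever b exceeds it. In dividing cultures, growth dilutes the oligo, b drops, and s peaks early. In nondividing neurons, a stable morpholino may persist while slow penetration and endosomal escape keep raising b. A day-three ratio then understates the eventual effect, and the latest harvest of the month should be highest.

This mechanism is untested. The rough expectation, borrowed from limited evidence in mature retinal organoids, is a third skipped at four weeks after one dose and more than half with weekly dosing.

To check it in cortical tissue, compare single and weekly doses near 10 µM against age-matched control oligo groups. Measure s = skipped / (skipped + full-length) weekly for at least four weeks. Add weeks or doses if s is low. Higher concentrations can increase b sooner, but expect toxicity from about 25 µM, and check lactate dehydrogenase release.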